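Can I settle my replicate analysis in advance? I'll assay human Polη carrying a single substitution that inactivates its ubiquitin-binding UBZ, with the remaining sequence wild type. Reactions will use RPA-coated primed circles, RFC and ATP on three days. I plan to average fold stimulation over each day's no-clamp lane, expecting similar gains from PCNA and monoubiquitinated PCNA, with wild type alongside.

Decay or fading of the label between days won't matter, because your ratios are formed within each day.

Whenever a mutant loses contact with a factor that sits on its substrate, I ask whether the factor might become a hindrance. Polη without its three PIP boxes is inhibited by both clamps, even with an intact UBZ, probably because it cannot get at the primer end after loading. Expecting a gain would wrongly disqualify that protein.

That problem requires the loss of the internal boxes, PIP1 and PIP3, and your substitution leaves all three in place. PCNA stimulates a UBZ mutant, and adding ubiquitin brings no further increase.

Go ahead as planned. Calculate both ratios each day, and report their geometric means with the individual values. Expect two similar ratios above one for your mutant, and an additional gain from ubiquitin for wild type.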